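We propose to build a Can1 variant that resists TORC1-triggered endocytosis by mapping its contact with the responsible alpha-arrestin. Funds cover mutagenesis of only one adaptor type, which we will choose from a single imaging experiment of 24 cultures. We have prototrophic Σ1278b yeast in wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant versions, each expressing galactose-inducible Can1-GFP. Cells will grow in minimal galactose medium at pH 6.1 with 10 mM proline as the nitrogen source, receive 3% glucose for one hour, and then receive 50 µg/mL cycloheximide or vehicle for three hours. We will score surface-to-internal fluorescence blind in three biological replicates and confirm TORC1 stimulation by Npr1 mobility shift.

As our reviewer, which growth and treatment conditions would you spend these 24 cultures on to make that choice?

Four genotypes, two treatments and three replicates use all 24 cultures, so the choice of adaptor would rest entirely on cells grown in proline. That is safe only if the same arrestin acts on Can1 whatever the nitrogen supply, which the proposal does not establish.

Proline has a clear attraction. It keeps TORC1 activity low and Npr1 active, favouring surface Can1 and leaving room for stimulation. However, it also sets the starting state of both candidates. Npr1 restrains Art1 and the Bul proteins, and Bul activation is closely tied to the transition out of nitrogen limitation. Cycloheximide could therefore produce a mainly Bul-dependent response in proline, while Art1 contributes more in nitrogen-replete cells. I consider that a real risk, although I cannot predict its size. A clean result could commit your budget to a contact that matters in only one medium, and the Npr1 shift would give no warning.

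Other concerns are better covered. Prototrophy removes the need for amino acid supplements, and without added arginine, substrate-triggered Art1 recruitment should be minor. Glucose stops new Can1-GFP transcription, while the vehicle control accounts for the carbon shift. The double deletion handles Bul redundancy, and the triple mutant reveals overlap with Art1 or a further route. All four strains earn their place.

Separately grown vehicle cultures are the expendable part, since imaging needs little material and a split culture gives a better matched control. I would spend the 24 cultures on four genotypes, grown in either proline or ammonium at the same pH, in three biological replicates. Divide each after the glucose hour into cycloheximide and vehicle portions, retaining the blind scoring and Npr1 blot. Image at the split as well, because ammonium may already have depleted surface Can1, and little further loss could be mistaken for protection. Also give a portion of each wild-type culture rapamycin before cycloheximide, since TORC1 activation alone does not show that TORC1 causes the internalization.

Fund the adaptor whose deletion blocks the rapamycin-sensitive loss in both media. If the media disagree, choose by the one in which the variant must work, and narrow the claim accordingly.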